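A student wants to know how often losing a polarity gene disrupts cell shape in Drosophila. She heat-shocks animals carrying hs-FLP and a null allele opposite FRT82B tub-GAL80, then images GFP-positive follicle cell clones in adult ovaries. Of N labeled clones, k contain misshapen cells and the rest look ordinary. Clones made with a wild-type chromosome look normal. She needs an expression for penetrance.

Labeled clones arise when mitotic recombination gives a daughter cell two mutant alleles and no GAL80. In larval central brain neuroblasts, heritable GAL80 silencing also labels heterozygous lineages, so genotypes there need independent verification.

If a fraction f of clones arises by silencing and looks normal, only N(1 − f) are mutant, and penetrance equals k/[N(1 − f)]. These clones, however, are in the ovary, and that background has not been detected in gonads. Setting f to zero gives the usual estimate, k/N. She should score GFP-positive clones as mutant and report that proportion with a confidence interval.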